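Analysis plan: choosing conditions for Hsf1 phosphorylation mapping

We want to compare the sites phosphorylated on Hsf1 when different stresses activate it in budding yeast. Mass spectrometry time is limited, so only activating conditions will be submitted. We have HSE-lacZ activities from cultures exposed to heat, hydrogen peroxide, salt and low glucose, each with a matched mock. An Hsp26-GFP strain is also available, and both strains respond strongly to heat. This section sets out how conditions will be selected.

The natural choice is to shortlist by lacZ and confirm with Hsp26-GFP. That could exclude two real activators, because HSE-lacZ can miss glucose starvation and Hsp26-GFP can miss peroxide, however well both report heat.

We will instead test both reporters against every stress in wild type, varying dose and time, and divide treated signal by matched mock signal. Reproducible induction of either makes a condition a candidate. We will submit it if mutating that promoter's heat shock elements removes the induction. Laboratories differ on these blind spots, so our pilot will determine the pairings.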